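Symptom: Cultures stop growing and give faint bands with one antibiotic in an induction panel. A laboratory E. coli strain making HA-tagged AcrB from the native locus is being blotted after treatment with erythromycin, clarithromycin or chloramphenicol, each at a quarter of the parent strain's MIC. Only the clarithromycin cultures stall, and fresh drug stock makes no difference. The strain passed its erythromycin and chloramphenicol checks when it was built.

Measure MICs for the parent, the HA strain and an acrB knockout side by side on the entire panel. Passing on erythromycin does not clear clarithromycin, because a tag's cost can differ sharply within a class. A fourfold loss would turn your intended quarter dose into a full MIC. If the HA strain remains well above the knockout throughout, keep it, reset each exposure from its own MIC, and confirm by growth curve and blot. If it approaches the knockout on any drug you need, move or replace the tag.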